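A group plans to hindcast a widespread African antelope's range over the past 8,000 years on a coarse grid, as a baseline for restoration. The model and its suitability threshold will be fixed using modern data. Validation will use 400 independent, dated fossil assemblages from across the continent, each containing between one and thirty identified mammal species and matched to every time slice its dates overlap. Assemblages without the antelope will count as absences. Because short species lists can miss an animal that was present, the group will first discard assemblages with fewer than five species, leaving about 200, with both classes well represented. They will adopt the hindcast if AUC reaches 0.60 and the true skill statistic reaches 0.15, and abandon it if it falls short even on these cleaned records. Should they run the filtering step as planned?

A list of two or three species is weak evidence that an antelope was absent, and false absences penalise a model for correctly predicting suitable habitat. The motive for filtering is therefore sound. About 200 records with both classes represented would still support the calculation, and fixing the model and threshold on modern data prevents tuning to the fossils. Uncertain dates will blur the matches, though that happens with or without the filter.

What else makes a species list short? Poor preservation and limited excavation do, but so does an environment that supports few mammals. Desert assemblages are likely to be short for that reason, and rainforest soils preserve bone badly. For a widespread antelope, such places may supply most of the true absences. Rich assemblages are more likely to come from productive, open country that suits it, and even a list of five or ten species can easily miss it there.

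The filter could thus remove many absences that the model gets right while retaining accidental absences from good habitat. AUC measures how often a presence receives a higher suitability score than an absence. If both now come from similar habitat, it drifts towards 0.5 even for an accurate hindcast. Specificity falls too, taking the true skill statistic with it. Having plenty of records in each class offers no protection, and the group could abandon a useful model believing that it had failed the fairer test.

How strongly list length follows environment in these records is unknown, so the filter might still help on balance. That is too uncertain a basis for discarding half the evidence ahead of a final verdict.

The filtering should not be run as planned. The group should retain all 400 assemblages for the main validation and report the filtered scores as a sensitivity analysis, first comparing the regions and reconstructed climates of retained and discarded absences. A failure that appears only after unsuitable environments have been removed would not justify abandoning the hindcast.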